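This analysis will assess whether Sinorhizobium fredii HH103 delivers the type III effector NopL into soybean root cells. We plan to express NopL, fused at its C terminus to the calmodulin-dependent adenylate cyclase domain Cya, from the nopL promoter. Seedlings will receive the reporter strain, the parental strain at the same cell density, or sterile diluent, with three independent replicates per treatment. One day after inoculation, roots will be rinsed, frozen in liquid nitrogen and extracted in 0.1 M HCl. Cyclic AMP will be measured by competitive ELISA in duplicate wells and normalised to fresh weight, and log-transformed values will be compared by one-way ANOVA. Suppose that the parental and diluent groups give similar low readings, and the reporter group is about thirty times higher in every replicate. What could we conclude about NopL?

Let's begin with what the ELISA sees, which is cAMP from any source in the rinsed root, including attached bacteria. The link to delivery is that Cya needs calmodulin for substantial activity. Plant cytosol supplies both calmodulin and ATP, whereas the bacterium has no calmodulin.

Could the plant or the rhizobia be making the extra cAMP themselves? The diluent group gives us the root's baseline and any matrix interference. The parental group adds native bacterial cyclases and the plant's response to inoculation. Both are low, so these sources cannot reasonably explain a thirtyfold rise.

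Now let's imagine that the fusion is made but never enters a plant cell. Inside bacteria, it has only its basal activity, roughly hundreds of times below the activated level, and the bacteria on rinsed roots are a tiny part of the sample. Fusion released outside the cells might meet traces of calmodulin, but extracellular ATP is roughly micromolar or less, against millimolar levels in the cytosol. Either route might nudge the baseline, but neither is likely to multiply it thirty times.

Could the enzyme meet calmodulin when we break the tissue? That would matter in a neutral lysate, but we freeze the roots and extract in 0.1 M HCl, which stops the enzyme. Without delivery, then, we would expect all three groups to read close together.

We can therefore conclude that HH103 delivers NopL-Cya into soybean root cells within a day of inoculation, which is good evidence that NopL is a translocated effector. Expressing the same fusion in a type III secretion mutant would formally establish the route, and we would expect it to give baseline cAMP. The present result does not tell us which root cells receive NopL or what it does there.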